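If you tracked immune cells for a living, you would expect that adding the same attractant concentration to a gel and its surroundings abolishes directed movement. Yet cells can still edge outward, possibly because the gel soaks up attractant. Subtract that control and you lose real migration. A control built to resemble the treatment may keep some of its power.

Now take a scheduling problem.

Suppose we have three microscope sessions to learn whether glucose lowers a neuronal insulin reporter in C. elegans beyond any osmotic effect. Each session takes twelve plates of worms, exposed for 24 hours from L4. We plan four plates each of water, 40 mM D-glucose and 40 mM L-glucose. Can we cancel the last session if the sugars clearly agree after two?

Notice that our stopping rule assumes that the control contributes nothing but osmolarity. L-glucose is our uniform gel. We have removed metabolism, as the immunologist tried to remove direction, but the sugar's chemical reactivity remains. And here we know something that analogy couldn't tell us: at 40 mM, either glucose lowers such a reporter, while sorbitol doesn't. We could stop early and call a real glucose response osmotic.

So drop that rule, and divide every session four ways, starting with the first. Use three plates each of water, D-glucose, L-glucose and sorbitol, with all solutes at 40 mM. L-glucose now asks only whether metabolism is required. To decide whether the effect exceeds osmolarity, finish all three sessions and compare each glucose directly with sorbitol.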